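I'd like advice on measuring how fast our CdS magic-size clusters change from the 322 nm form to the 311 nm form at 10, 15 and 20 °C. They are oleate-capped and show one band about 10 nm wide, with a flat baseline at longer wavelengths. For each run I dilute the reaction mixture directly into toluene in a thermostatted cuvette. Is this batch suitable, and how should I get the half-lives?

Oleate is the customary ligand, and its weakness is that purification can turn part of the sample into ordinary quantum dots. That is why powders for structural work are better made with phenylacetate from the beginning. Your clusters go straight from flask to cuvette without precipitation or washing, so carry on with this batch.

Bring the toluene to temperature first, add the aliquot and start timing. Give every aliquot the same thermal history, since temperature alone switches the isomers, as it does even in dry solids. Keep the dilution constant and exclude alcohols, which can favor the 311 nm form.

Collect full spectra frequently at first, and allow for a half-life anywhere from under an hour to a couple of days at 15 °C. Read off when the 322 nm absorbance has fallen halfway to its final value. If a single exponential fits, the half-life is ln(2)/k.

Behavior is not consistent from lab to lab, so repeat a run and confirm that your long-wavelength baseline stays flat throughout.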